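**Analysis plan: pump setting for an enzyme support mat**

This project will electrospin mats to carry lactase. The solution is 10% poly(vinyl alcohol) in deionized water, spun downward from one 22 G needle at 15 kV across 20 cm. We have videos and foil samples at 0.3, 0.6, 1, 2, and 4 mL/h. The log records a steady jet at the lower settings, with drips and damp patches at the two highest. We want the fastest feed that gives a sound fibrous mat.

A poor run marks a true feed limit only if whatever spoils it keeps worsening as flow rises. Ethyl cellulose in aqueous ethanol can pass through instability near 10 mL/h and recover at 100–150 mL/h, giving uniform, porous, bead-free microfibers from a cone retracted into the needle. Fast flow there probably outruns tip drying, and ethanol loss may precipitate the water-insoluble polymer in flight. For that system, screening must continue beyond the bad runs.

Our polymer is dissolved in water alone. There is no ethanol to flash off and no nonsolvent left behind, so fibers solidify only as the water evaporates. More flow adds more water to a jet that already lands damp. We will therefore read the dripping as an ordinary upper limit and screen at low rates.

1. We will keep the voltage, gap, and solution fixed, ground the collector, and record temperature and humidity.
2. We will run 0.3, 0.6, 0.8, 1, 1.5, and 2 mL/h three times each, noting drips and interruptions.
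3. Each collection will last an hour, to provide enough material, and will be vacuum-dried and weighed.
4. Yield will be calculated as dry mass divided by the product of feed rate, collection time, and polymer mass per solution volume.
5. Electron microscopy will be used to measure diameters and identify beads, fused junctions, and film. Dried drips add weight, so mass alone will not qualify a setting.
6. We will adopt the fastest rate that gives a steady jet and separate, bead-free fibers in every repeat.

The selected setting will be checked on another day, since room humidity affects drying. If output is insufficient, we will spin for longer or add needles.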